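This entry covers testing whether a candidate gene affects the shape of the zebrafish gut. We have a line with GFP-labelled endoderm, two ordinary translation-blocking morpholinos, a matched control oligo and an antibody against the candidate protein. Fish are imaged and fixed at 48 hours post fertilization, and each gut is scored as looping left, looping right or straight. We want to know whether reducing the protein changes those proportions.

The experiment ends at 48 hours, while morpholino injected into the egg is normally still active. Delivery becomes a problem at about 6–8 days, when that dose has largely faded. For those older larvae, a 20 µM bath, begun on day six, 24 hours before a challenge, and maintained through it, can partly suppress a gene in pinocytic mid-intestinal cells. Our embryos have no functioning gut yet, so use routine injection.

1. Inject a calibrated volume into the yolk at the one- to four-cell stage, so that the oligo spreads through the embryo.
2. Give siblings the same amount of control oligo and leave others uninjected, to reveal injection damage.
3. Titrate to the lowest effective dose, because toxicity can itself disturb development.
4. Measure the protein with the antibody, since translation blockers need not lower transcript levels.
5. Score stage-matched embryos blind, because a delayed gut can look straight.
6. Repeat with the second morpholino, and confirm by rescue or a mutant, to guard against off-target effects.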